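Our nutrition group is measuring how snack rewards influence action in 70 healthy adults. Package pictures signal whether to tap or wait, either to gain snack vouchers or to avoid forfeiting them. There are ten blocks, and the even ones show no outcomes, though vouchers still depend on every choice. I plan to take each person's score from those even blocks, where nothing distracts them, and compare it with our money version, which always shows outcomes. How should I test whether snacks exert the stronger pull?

Base the snack versus money comparison on your odd blocks, matching the amount of practice as closely as possible. Hiding outcomes can itself enlarge measured Pavlovian bias, possibly to nearly one and a half times its usual size. Your plan could therefore credit snacks with a difference that the display created. The evidence is slim and does not come from food rewards, so measure the effect in your own data.

1. Calculate accuracy for every person, block and condition. Define bias as (tap-to-gain − tap-to-avoid) + (wait-to-avoid − wait-to-gain), keeping odd and even blocks apart.

2. Fit a mixed model of accuracy ~ action × valence × block type × centered block number. Assign +0.5 to wait, avoid and hidden, and −0.5 to the alternatives. Expect a positive action × valence × block type coefficient, meaning more bias when outcomes are hidden. Let that slope vary by participant if it can be estimated.

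3. Examine the time trend, since hidden blocks come later on average and practice need not shrink bias. Compare each with its neighbors in case learning is curved.

4. Before drawing conclusions, list the change in all four conditions, total accuracy, and tap minus wait accuracy. Look for less tapping when vouchers are threatened, with little change when they are on offer. This pattern can raise bias while total accuracy improves, so good performance does not show that those blocks are neutral.

5. Run a logistic version on single trials to learn whether the increase depends on using percentages.

6. Consider two explanations. People may feel less in control and lean on cue value, or they may simply hesitate more while tap-to-gain stays near ceiling. Compare learning models that allow the general tapping tendency, the Pavlovian weight or both to differ by block type, and collect control ratings next time. The interaction cannot settle this alone.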